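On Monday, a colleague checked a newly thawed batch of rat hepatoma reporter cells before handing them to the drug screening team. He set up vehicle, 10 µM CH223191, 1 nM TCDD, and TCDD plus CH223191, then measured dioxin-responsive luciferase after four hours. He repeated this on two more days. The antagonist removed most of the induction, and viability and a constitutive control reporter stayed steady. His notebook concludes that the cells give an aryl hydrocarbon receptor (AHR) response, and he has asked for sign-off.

The usual approach is to add a large excess of CH223191 and expect any AHR-driven signal to collapse. Its flaw is that blockade depends on the ligand and its potency, which a concentration ratio does not capture. With 100 nM SU5416 in a short hepatoma assay, 10 µM antagonist can leave the reading close to agonist alone, even though the response requires AHR. That situation calls for calibrating the antagonist against the agonist and testing receptor-deficient cells.

Our colleague, however, used 1 nM TCDD. This is the very ligand used as a positive control for CH223191 blockade, so the flaw does not affect his experiment. The review can follow the ordinary steps.

1. Confirm that TCDD alone clearly exceeds vehicle on each day and that solvent concentrations match. This establishes that there is an induction to inhibit.

2. Inspect the antagonist-only wells, viability and the constitutive reporter. His steady controls argue against cell loss or a general suppression of luminescence.

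3. Calculate the fraction remaining for each day as (combination − antagonist alone) / (TCDD alone − vehicle). Subtracting the matching backgrounds keeps a change in basal activity from being counted as inhibition.

4. Report the mean fraction and its confidence interval, treating days as the independent replicates. A small fraction supports his conclusion that the induction is AHR-mediated.

With those figures entered in the notebook, the batch can be signed off. He has no need to add agonist titrations or obtain knockout cells for this check.

The approval covers the TCDD response he measured. Evidence that SU5416 resists the antagonist is limited and varies among laboratories, so the screening team should check it, and any other new agonist, with and without CH223191 beside a TCDD control when they come to use it.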